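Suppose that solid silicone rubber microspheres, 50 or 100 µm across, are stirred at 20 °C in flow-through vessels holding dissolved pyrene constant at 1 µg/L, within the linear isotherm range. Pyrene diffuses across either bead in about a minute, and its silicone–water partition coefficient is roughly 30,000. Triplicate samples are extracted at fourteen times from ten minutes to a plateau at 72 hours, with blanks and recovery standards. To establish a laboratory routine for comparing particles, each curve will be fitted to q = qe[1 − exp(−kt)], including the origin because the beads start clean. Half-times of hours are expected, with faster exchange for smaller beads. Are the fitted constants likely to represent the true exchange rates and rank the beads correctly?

The first thing that catches my eye is that pyrene crosses a bead in a minute, yet we expect half-times of hours. Is that inconsistent? Each bead has to collect the pyrene from 30,000 times its own volume of water, so delivery through the surrounding water could be the slow step. For a sphere in still water, that gives k = 3D/(Kr²), where K is the partition coefficient and r the radius. Taking an aqueous diffusivity D of about 6 × 10⁻¹⁰ m²/s, I get half-times near two hours for the 50 µm beads and eight for the 100 µm beads, and stirring should shorten both somewhat.

So the interior stays practically uniform, and uptake is proportional to the remaining distance from equilibrium. With a linear isotherm, that gives precisely your single exponential. Depletion of the water would inflate the fitted constant, but you hold the concentration fixed.

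Could forcing the origin hide a fast initial jump? Internal diffusion shouldn't produce one, since the supply is limiting from the outset. Clinging water hardly matters either. Even a whole bead volume of it adds only 1/30,000 of the plateau, whereas the slower beads should already exceed one percent at ten minutes.

Does the schedule serve both sizes equally well? Ten minutes is early on the faster curve, and 72 hours is about nine half-times on the slower one, so k and qe should be separately well constrained for each.

Could stirring reverse the ranking? It helps larger beads proportionally more, which may narrow the fourfold gap, but smaller beads keep twice the area per volume and a boundary layer that is no thicker.

I therefore expect the constants to represent the true bead–water exchange rates under your stirring conditions, with the smaller beads correctly ranked faster. Go ahead as planned.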